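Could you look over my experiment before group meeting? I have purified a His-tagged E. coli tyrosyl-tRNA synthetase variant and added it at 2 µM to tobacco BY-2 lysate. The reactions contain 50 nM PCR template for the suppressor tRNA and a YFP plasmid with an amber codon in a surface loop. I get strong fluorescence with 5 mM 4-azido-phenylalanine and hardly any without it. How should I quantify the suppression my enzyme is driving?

Reporter fluorescence shows that the suppressor tRNA was charged, but carries no record of which enzyme charged it. In BY-2 lysate, your analogue can support suppression without added synthetase, probably through host enzymes. Your result could therefore come from an inactive preparation.

The essential addition is a reaction with everything except your synthetase. Run it in replicate beside your two existing conditions, a template-free blank and YFP without the amber codon.

Subtract the blank throughout. Call the complete signal C, the enzyme-free signal H and the ordinary YFP signal R. Present C/R as total suppression, H/R as host-only suppression and (C − H)/R as the gain from your enzyme. Claim activity only if C reliably exceeds H. The routes share tRNA and ribosomes, so the gain does not tell you what fraction your enzyme charged.

If C and H both approach R, reduce the analogue or tRNA template and titrate the enzyme from zero to 5 µM. Host charging is inferred from limited fluorescence data, so let your own H guide you.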